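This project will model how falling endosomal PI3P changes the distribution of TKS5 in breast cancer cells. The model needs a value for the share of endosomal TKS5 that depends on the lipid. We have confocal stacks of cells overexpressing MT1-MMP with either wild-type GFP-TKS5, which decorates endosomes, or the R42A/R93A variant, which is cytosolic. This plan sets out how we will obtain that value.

The existing comparison would put the share near 100%, exaggerating every predicted response to PI3P loss. R42A/R93A removes two functions. R42A eliminates detectable phosphoinositide binding but largely spares MT1-MMP association and recruitment. R93A largely spares lipid binding but eliminates the other two.

Before fitting the model, we will do the following.

1. We will verify both single mutants by lipid binding and MT1-MMP co-immunoprecipitation, using full-length TKS5 and its isolated PX domain.
2. At matched TKS5 and MT1-MMP expression, we will calculate enrichment from background-subtracted intensities as E = (segmented endosomes / cytosol) − 1.
3. We will estimate the lipid-dependent share as 1 − E(R42A)/E(wild type), expecting a modest value.
4. We will estimate it independently as 1 − E(after)/E(before), treating wild type with 6 µM SAR405 for 15 minutes.
5. We will check partner dependence with tailless MT1-MMP in cells lacking the endogenous protein.

If the estimates disagree, we will run the model with both, since lipid strips can miss residual binding. Predictions will apply to MT1-MMP overexpression, because lipids could matter more at endogenous levels.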